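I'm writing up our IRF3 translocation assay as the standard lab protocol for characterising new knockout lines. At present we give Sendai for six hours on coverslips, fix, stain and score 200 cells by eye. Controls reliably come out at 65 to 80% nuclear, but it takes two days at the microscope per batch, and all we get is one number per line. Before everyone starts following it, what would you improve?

I would replace scoring by eye with automated imaging and analysis. Your controls show that the biology works, so keep the staining and move to optical 96-well plates, seeding about 10,000 cells per well. Acquire nine or more fields at 20x, focusing on DAPI. Without a motorised microscope, photograph coverslip fields chosen on DAPI alone, which still saves most of the time.

In CellProfiler, segment nuclei, draw a narrow cytoplasmic ring, and calculate the background-corrected nuclear to cytoplasmic IRF3 ratio for each cell. Define positives as above the 99th percentile of mock cells. Report both the percentage responding and their median ratio, which distinguishes fewer responders from weaker translocation.

Spend the time saved on mock, 2, 4, 6 and 8 hour samples at your current dose and a tenth of it, since one strong stimulus can hide partial or delayed defects. Co-stain for Sendai antigen so that poor infection isn't mistaken for poor signalling.

IRF3 can respond normally while NF-κB or IRF7 is impaired, and wild-type Sendai may hide partial interferon defects in fibroblasts. Before anyone calls a line's RIG-I signalling normal, require IL-6 and IFNα measurements, including with transfected 5′-triphosphate RNA or Sendai lacking its C or V interferon antagonist.

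Specify triplicate wells, three independent experiments, and matched parental cells on every plate, ideally alongside a MAVS knockout. Fix exposure settings and record the virus lot, because defective genome content strongly affects potency. Run statistics on experiments rather than individual cells.

Before circulating the protocol, run the pipeline on a few coverslips you have already scored. If it agrees, your 65 to 80% becomes the acceptance range for the standard condition.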